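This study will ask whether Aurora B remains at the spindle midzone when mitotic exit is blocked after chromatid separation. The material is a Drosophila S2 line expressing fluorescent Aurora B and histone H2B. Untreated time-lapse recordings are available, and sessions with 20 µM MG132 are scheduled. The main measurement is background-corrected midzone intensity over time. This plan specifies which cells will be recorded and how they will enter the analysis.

We will dose many metaphase cells together and select those that begin anaphase about 30–60 minutes later. MG132 acts too slowly in S2 cells for addition at onset, although that timing serves for human U2OS and RPE1. S2 cells treated at onset would lose cyclin B and exit, so their traces would describe ordinary division under a drug label.

**Acquisition.** Metaphases will be marked in drug-free medium, with no preference for imminent separation. After one baseline cycle, we will add MG132 to 20 µM, record the time and keep it present. All positions will be imaged at roughly five-minute intervals for at least an hour, regardless of early exits. Selected cells will then be followed, faster if required, until at least two hours after dosing.

**Eligibility.** Each cell will be assigned a lead time, calculated as anaphase onset time minus drug addition time. Cells within the window will be candidates. Those that never separate will be counted as metaphase arrests and excluded from intensity analysis.

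**Window check.** Support for the window is sparse, and the yield is unknown. We will plot fate against lead time after the first session and settle the limits before measuring Aurora B. A change of dose or temperature will require a new pilot.

**Classification.** Using full movies, we will accept candidates whose chromatids remain separated and condensed, without re-forming nuclei, long after control exit. A separate dish will receive 10 µM RO-3306 after 30–60 minutes of arrest, where near-immediate exit would confirm dependence on Cdk1.

**Measurement.** Traces will be aligned to anaphase onset. Each will end before any metaphase-like reorganisation, although such cells will still count as having arrested after separation.

**Reporting.** We will give the number of cells with each fate and compare accepted traces with untreated anaphases. Conclusions will refer to an anaphase-like condition in which Cdk1 stays active.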